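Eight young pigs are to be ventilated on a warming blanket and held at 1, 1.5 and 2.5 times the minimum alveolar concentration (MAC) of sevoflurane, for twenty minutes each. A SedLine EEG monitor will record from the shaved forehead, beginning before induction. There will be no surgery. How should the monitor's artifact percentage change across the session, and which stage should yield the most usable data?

At the highest dose, the activity being measured may almost disappear. Deep anesthesia produces burst suppression, in which the EEG lies nearly flat between bursts.

An automatic quality check can have trouble telling a vanished signal from a spoiled one, possibly because background noise dominates what remains. Its warnings can then reflect the subject's state as well as faults in recording.

Movement alone would predict moderate artifact in the awake pigs and almost none thereafter. That is reasonable while the EEG stays continuous. At 2.5 MAC, however, flags may return in a motionless animal, and deleting those stretches would understate suppression.

In dogs, SedLine sometimes labels heavily suppressed EEG as artifact. On limited evidence, average artifact at peak suppression lies well above the awake value under sevoflurane, but below it under isoflurane and propofol. Nobody knows why, and pigs may differ again. The defensible prediction for the deepest stage is therefore that artifact may be high or low, and that a low value will not exclude heavy suppression.

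Run a pilot, exporting raw EEG, suppression ratio and muscle activity alongside artifact. Inspect flagged stretches before calling them unusable. If the trace is nearly flat, the muscles quiet and the impedance acceptable, keep the stretch as probable suppression, and check the dose and blood pressure.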